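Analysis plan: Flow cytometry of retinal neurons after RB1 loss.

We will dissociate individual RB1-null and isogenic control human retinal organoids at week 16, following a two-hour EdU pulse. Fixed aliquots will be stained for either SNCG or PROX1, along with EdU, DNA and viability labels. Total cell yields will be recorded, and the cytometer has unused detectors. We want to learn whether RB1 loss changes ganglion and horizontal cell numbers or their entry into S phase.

Every tube will also contain a cone-lineage antibody. Proliferating RB1-null cone precursors can carry SNCG and PROX1, so gating on these alone could show neuronal expansion where there is actually loss. A separate cone tube would not reveal which events overlap, and a second neuronal marker may label the same precursors.

1. We will test RXRγ, CRX and OTX2, choosing one that labels tumor cells while sparing control neurons. RXRγ needs care because some normal ganglion cells express it.
2. We will gate viable singlets and set boundaries with fluorescence-minus-one controls.
3. Lineage-positive events will be split into cone-negative candidate neurons and cone-positive, cone-like cells before EdU is examined.
4. For each antibody and genotype, contamination will equal cone-like events divided by all lineage-positive events.
5. The endpoints will be EdU-positive candidates divided by all candidates, and candidates recovered per organoid.

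An additional panel containing VSX2 will test whether EdU-positive candidates are progenitors. Because this gating is unproven, we will compare it with single-cell RNA sequencing, removing doublets and naming clusters from many genes.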